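Picture a blank gel lane, and beside it a smear from the same yeast extract, boiled. Familiar amyloids do the reverse: they smear until boiling dissolves them. Insist on that, and you reject an amyloid that needs heat to enter the gel, probably because its assemblies are so large.

Now think of software that compares bacterial genomes and treats any short sequence read fewer than five times as an error. At low depth, it deletes real differences, and isolates look too alike. Each rule fits ordinary cases and fails at the margins.

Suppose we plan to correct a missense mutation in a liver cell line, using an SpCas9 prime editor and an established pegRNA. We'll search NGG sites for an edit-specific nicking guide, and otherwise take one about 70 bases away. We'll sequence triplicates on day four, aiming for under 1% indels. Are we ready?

Notice that one fixed criterion dismisses candidates untested, which is how marginal but real ones disappear. NGG is our expected smear, our five reads. It undercounts guides that wait for the edit, and sends us prematurely to one that also nicks unedited DNA, risking more indels.

So amend the search. SpCas9 happens to recognise NAG weakly, and that can be enough for this nick. Scan the edited sequence for both PAMs, opposite the pegRNA protospacer, and test edit-specific guides first, preferring NGG when selectivity is comparable. Experience with NAG is slight, so include untreated and pegRNA-only wells, and demand improved correction within our 1% limit.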